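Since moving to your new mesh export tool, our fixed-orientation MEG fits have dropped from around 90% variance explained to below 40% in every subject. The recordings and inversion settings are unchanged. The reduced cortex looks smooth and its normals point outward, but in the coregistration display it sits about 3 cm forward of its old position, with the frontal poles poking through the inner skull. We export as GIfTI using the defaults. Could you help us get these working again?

The export has most likely left the cortex in FreeSurfer's surface RAS coordinates, while your head model uses scanner RAS. That would preserve its shape and normals but misplace every source, though I haven't confirmed the exporter's default.

For one subject, run `mri_info --cras mri/orig.mgz` and compare the result with the old mesh's centroid minus the new one's. A match within a millimetre or two means the offset is missing. The opposite sign suggests it was applied twice, perhaps by both exporter and reader.

If it is missing, transform the vertices by `Norig * inv(Torig)`, taking those matrices from `mri_info --vox2ras` and `--vox2ras-tkr` on that subject's orig.mgz. If it was doubled, apply the inverse. Use each subject's own matrices, and write the result into the vertices, since readers can ignore GIfTI transforms.

If neither matches, check whether the coregistration MRI was reoriented after FreeSurfer ran, and apply that transform too. Your old meshes remain a safe fallback.

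Confirm that the cortex follows the MRI and sits inside the inner skull, then delete the cached gain matrices and recompute them. Variance explained should return to around 90% in that subject before you rerun the rest.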